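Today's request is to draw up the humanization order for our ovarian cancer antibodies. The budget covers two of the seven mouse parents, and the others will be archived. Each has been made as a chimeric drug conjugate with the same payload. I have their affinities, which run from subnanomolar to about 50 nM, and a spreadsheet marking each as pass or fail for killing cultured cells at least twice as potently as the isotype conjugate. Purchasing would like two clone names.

I cannot order from that column. A moderate, fast-dissociating binder can match isotype because background killing precedes target engagement, yet win in tumors through better penetration and slower clearance. The evidence is limited, so I need to test ours.

I will keep every sound conjugate that binds specifically and internalizes, then compare them with isotype in xenografts at equimolar doses and matched loading. I will lower doses threefold until they separate, following regrowth for six to seven weeks and blood levels for at least three. Durable low-dose control and tolerability will pick the two.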